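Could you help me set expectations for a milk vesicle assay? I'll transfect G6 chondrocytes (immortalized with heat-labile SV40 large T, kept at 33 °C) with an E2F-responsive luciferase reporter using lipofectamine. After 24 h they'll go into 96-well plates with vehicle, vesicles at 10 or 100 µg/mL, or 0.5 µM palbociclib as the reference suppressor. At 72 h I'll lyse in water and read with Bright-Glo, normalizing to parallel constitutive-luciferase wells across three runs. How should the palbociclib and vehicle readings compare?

I need to trace how palbociclib would reach this reporter. It inhibits CDK4/6, leaving Rb underphosphorylated and able to repress E2F. But 33 °C is the permissive temperature for heat-labile large T, which binds that very form of Rb, along with p107 and p130. E2F is therefore released downstream of the drug's target.

Could dose or time overcome that? At 0.5 µM, palbociclib is roughly 30 to 50 times its biochemical IC50 and normally enough to arrest sensitive cells within about a day. Your exposure of two to three days is ample, and firefly luciferase turns over in a few hours, so old enzyme would not hide suppression. Yet large T is made continuously, and these cells depend on it to keep dividing. A sensitive line might lose well over half its signal, whereas here I would expect little repressible activity to remain. More drug would mainly add off-target effects.

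I also wonder whether the transient reporter will fade by harvest. Two or three divisions could dilute it severalfold, but Bright-Glo usually has ample sensitivity, and the constitutive wells should roughly track that loss. That is unlikely to decide the comparison.

I expect palbociclib to read about the same as vehicle, with a normalized ratio near 1 and at most a small dip. It will fail as your reference suppressor, and a flat vesicle result would not exclude an effect through CDK4/6 and Rb in normal chondrocytes. I would use primary chondrocytes or another Rb-competent line. Alternatively, shift G6 to its nonpermissive temperature, typically about 39 °C, for a day or two and confirm loss of large T. That shift lowers E2F activity by itself, so check that serum-stimulated vehicle wells retain enough signal for palbociclib to suppress before testing vesicles.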